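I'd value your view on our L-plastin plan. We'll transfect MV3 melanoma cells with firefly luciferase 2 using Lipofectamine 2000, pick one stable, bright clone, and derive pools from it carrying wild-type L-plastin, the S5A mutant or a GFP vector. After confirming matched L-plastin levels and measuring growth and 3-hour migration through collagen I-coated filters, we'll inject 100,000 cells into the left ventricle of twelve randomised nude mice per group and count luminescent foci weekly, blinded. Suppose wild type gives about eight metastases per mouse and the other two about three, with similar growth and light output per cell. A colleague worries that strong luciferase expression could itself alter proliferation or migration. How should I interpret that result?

I'll picture one of these cells carrying its luciferase. In culture it spends some resources making the enzyme, but without luciferin there is no light-producing reaction. It is injected, lodges in a capillary within minutes, and tries to leave the vessel over the following hours to days. It consumes ATP and oxygen to make light only during brief imaging sessions. That seems a small burden, although the chosen clone could also have quirks of its own.

Could either turn three metastases into eight? All three pools descend from the same clone, so they share its integration site and background, and similar light output suggests a similar reporter load. Luciferase would have to interact strongly and selectively with wild-type L-plastin, while sparing an equally expressed protein differing at one residue. I see no good reason to expect that. Similar growth and brightness also argue against wild-type foci simply becoming visible sooner.

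I also think about the cell waiting in suspension before injection, where it may gradually clump or lose viability. To explain this result, the wild-type group would need nearly three times the effective dose of both others. That is unlikely with ordinary prompt handling and interleaved injections. The cell keeps its construct throughout, and can phosphorylate serine 5 afresh when it reaches tissue.

I would interpret the result as wild-type L-plastin increasing detectable metastatic colonisation roughly 2.7-fold in this MV3 background, with the increase requiring serine 5, consistent with a role for its phosphorylation. Luciferase might shift the common baseline, but it does not explain the difference between groups. The conclusion covers events after entry into the circulation, since cardiac injection bypasses escape from a primary tumour, and your filter assay will indicate whether migration is a plausible contributor.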